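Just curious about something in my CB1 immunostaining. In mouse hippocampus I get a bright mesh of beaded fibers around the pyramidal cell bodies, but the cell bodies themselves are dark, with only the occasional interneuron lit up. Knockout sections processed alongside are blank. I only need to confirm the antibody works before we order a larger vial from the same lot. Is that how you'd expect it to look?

Yes, that's just how CB1 should look in mouse hippocampus, and with blank knockout sections processed alongside, you have the best evidence of specificity you could ask for. Go ahead and order the larger vial.

Each part of the pattern has a straightforward explanation:

- The beaded mesh is mainly the axons and boutons of CCK-positive basket cells, which carry very high levels of CB1 and wrap around pyramidal cell bodies.
- The pyramidal cell bodies are dark because these cells make much less CB1 and send most of it to their axon terminals.
- The occasional bright interneuron is most likely one of those CCK cells, with enough receptor being made and trafficked in the soma to show up.

You may also see a band in the inner molecular layer of the dentate gyrus and finer staining through the dendritic layers. CB1 on glutamatergic terminals is much fainter than on the basket cell axons, and some good antibodies barely detect it under routine conditions, so don't worry if that part is weak.

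When you order, ask the supplier to confirm the lot number in writing, since the same catalogue item can ship from a newer batch. Check that the concentration matches your current vial, and you can keep the same dilution and protocol. If the lot has sold out, one wild-type and knockout comparison will tell you whether its replacement is as good.

Once it arrives, store it as the datasheet recommends, in small aliquots of around 10 to 20 µL if it is to be frozen. Save today's wild-type and knockout images with the lot number, dilution and acquisition settings, since they will make a ready validation figure for the paper.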